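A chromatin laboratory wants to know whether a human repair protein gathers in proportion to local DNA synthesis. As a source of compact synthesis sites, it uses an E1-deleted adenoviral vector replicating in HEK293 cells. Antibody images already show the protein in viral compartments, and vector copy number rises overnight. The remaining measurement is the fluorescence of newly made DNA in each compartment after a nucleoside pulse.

The host line, HEK293, determines the label. Fluorescence requires synthesis, incorporation, and detection, so approximately:

Signal − background ∝ new DNA × analog frequency × fraction detected.

With ethynyl-deoxycytidine (EdC), the second factor is near zero for adenoviral DNA in this line, so improving detection achieves nothing. Pulsing 50 µM 5-vinyl-2′-deoxyuridine at 16–20 hours after infection restores that factor. Conventional tetrazines then leave the third factor too small, but intercalation accelerates the reaction. Therefore, treat fixed, permeabilized cells with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Obtain background from identically stained infected cells given no analog.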